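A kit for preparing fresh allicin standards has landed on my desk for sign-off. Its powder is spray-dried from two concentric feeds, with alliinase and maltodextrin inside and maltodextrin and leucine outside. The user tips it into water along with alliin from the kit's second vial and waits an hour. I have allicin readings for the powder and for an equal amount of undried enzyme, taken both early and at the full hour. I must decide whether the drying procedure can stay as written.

These readings arise when dissolved alliinase converts alliin, with two molecules of substrate giving one of allicin. The early readings reflect how much enzyme is active, and the final ones show whether conversion finishes in time.

There would be another influence if alliin had passed through the nozzle too. It could then diffuse into the wet core and be consumed during drying, and a low yield might be mistaken for enzyme damage. In that case I would want alliin inside and alliinase outside.

But this kit keeps its alliin in a second vial. The droplets hold only enzyme, maltodextrin and leucine, so there is nothing for the enzyme to convert and no reason on that account to move it.

I will read the data in the ordinary way. Dividing the powder's initial rate by that of the undried enzyme gives the retained activity. I will then compare the one-hour yields with each other and with the theoretical 0.46 mg per mg of alliin. If they meet the kit's specification, I will approve the procedure with the enzyme still in the inner feed.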